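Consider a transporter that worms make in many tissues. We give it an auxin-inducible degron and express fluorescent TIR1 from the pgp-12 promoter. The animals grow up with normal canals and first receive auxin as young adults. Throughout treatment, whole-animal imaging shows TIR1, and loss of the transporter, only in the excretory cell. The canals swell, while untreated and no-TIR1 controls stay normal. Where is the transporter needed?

It is needed in the excretory cell. You would hesitate over a hatching phenotype, because pgp-12 and glt-3 also express in other embryonic tissues. That would call for a cleaner driver, such as T28H11.8, or specific depletion. With ZF1, early degradation by endogenous ZIF-1 would also mean a tag-only control and possibly zif-1(gk117).

But notice when we added auxin. Depletion began in adults, where we verified the driver, so embryonic expression cannot explain the swelling. Go ahead and conclude that adult canal maintenance requires the transporter cell-autonomously.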